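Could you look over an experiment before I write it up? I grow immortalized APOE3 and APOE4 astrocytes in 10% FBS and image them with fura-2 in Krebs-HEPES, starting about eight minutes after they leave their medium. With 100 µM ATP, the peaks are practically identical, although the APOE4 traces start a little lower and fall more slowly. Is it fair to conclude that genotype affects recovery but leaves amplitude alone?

Hold that conclusion until you have recorded with serum present. APOE3 peaks in serum are less than half the height of APOE4 peaks, but 2-5 minutes without it brings them level. Lower resting ratios and slower decay in APOE4 survive withdrawal, which fits your traces.

First, add 10% FBS to your Krebs-HEPES, including the ATP solution. Wash loaded cells twice in it, rest them there for 20-30 minutes, and record at 37°C and pH 7.4.

Next, make withdrawal a deliberate comparison. Give matched coverslips five minutes in plain Krebs-HEPES, and return some to serum for five minutes before stimulating.

Finally, measure the rise above rest in background-corrected F340/F380 over three or more passages, and test whether the genotype effect depends on the bath. Look for a reversible increase confined to APOE3.

The effect has little replication beyond one pair of lines, so verify it with two serum lots. If amplitudes still match in serum, rule out dye saturation before writing your conclusion.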